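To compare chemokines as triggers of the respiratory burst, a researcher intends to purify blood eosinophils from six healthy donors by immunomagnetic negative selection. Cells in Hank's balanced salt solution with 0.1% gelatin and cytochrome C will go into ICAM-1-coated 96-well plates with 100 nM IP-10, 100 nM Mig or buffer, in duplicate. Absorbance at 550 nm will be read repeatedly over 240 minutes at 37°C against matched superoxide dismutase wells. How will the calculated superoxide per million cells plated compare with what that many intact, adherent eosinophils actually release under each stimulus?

Cytochrome C stays outside the cells and is reduced by the superoxide they release. Subtracting the matched superoxide dismutase wells removes reduction from other causes, and the difference converts to nanomoles using an extinction coefficient of about 21.1 per mM per cm, corrected for the well's path length.

Dividing by cells plated would understate release if many eosinophils died early, and would bias the comparison if one chemokine killed more than the other. Neither is likely here. Negative selection is gentle, and fresh eosinophils tolerate four hours in a glucose-containing balanced salt solution with gelatin. Their spontaneous death takes roughly a day or more, and 100 nM IP-10 or Mig is not expected to be cytotoxic. The cells also settle onto ICAM-1 early in the run, and none are washed away. A few percent lost late would barely alter the cumulative signal.

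The calculated superoxide per million cells plated should therefore closely approximate what that many intact, adherent eosinophils release, with IP-10, Mig and buffer alike.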